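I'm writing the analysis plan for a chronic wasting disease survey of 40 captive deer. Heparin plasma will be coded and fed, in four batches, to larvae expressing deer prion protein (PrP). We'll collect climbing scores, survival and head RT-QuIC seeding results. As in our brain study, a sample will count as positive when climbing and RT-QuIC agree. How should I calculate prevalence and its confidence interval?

The interval can wait until we've examined the case definition, which you are importing from a different specimen type. When a rule requires two tests to agree, it can be no more sensitive than the weaker one. If either stops responding in the new specimen, the rule rejects true cases while appearing rigorous.

With plasma, the weak partner is fly RT-QuIC. Infected brain gives both seeding and a climbing defect, but infected blood gives the defect and earlier death without detectable seeding. Low prion numbers or altered propagation may be responsible. Your estimate would be pushed towards zero, with a tidy interval around the wrong answer.

Remove RT-QuIC from the definition. In every batch, run buffer and matched plasma from uninfected and confirmed infected deer, and test everything in non-PrP flies with the same driver too. Regress climbing index on age, one slope per vial. A presumptive positive declines significantly faster than uninfected plasma in PrP flies, with no such difference in the others. Use a log-rank survival comparison as support, and repeat samples that harm both genotypes. No cutoff has been validated, so set yours with known donors and check it on a separate blinded panel. Then give a binomial interval for the proportion presumptively positive, stating that field sensitivity and specificity are unknown.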